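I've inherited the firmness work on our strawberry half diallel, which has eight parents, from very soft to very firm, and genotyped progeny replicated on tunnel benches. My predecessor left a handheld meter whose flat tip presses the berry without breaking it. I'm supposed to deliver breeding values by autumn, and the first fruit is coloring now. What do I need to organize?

Above all, I need to train the crew together to grade skin and flesh by touch, each from 1 to 9. A thumb rub will give skin strength, and a light squeeze will give flesh firmness.

The meter's decimals are tempting, but it still compresses intact fruit, and such readings can hold much less genetic information than trained fingers provide. Perhaps size and turgor get mixed in. Also, if a parent passes on tougher skin but softer flesh, one number could hide both.

So we'll pick ripe primary or secondary berries, meter them, and grade them that same day. I'll log grader and date, and fit both as random effects to get adjusted genotype means.

I can't assume the advantage holds in our tunnels, since it rests on little evidence. For each trait I'll divide genotypic variance by itself plus residual variance over replicate number, H² = Vg/(Vg + Ve/r), and run about 100 genomic cross-validations at 80:20. My breeding values will come from the two grades unless the meter keeps up on both counts.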